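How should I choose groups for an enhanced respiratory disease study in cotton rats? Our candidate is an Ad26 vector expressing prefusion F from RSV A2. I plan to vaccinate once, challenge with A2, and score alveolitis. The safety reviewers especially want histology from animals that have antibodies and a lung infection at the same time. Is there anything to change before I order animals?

Change the challenge strain and include a borderline vaccine dose. After A2, seropositive rats almost never have culturable lung virus. Tenfold more inoculum adds hardly any and tends to raise background alveolitis. Instead, inject 2×10⁵ to 6×10⁵ particles intramuscularly, check antibodies at week 7, give 10⁵ pfu of RSV B Wash 18537 intranasally, and take lungs five days later. Around half will meet your reviewers' description at the bottom dose, versus a fifth at the top. Keep a wide dose range and score protected animals too, but put your largest group at 2×10⁵.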